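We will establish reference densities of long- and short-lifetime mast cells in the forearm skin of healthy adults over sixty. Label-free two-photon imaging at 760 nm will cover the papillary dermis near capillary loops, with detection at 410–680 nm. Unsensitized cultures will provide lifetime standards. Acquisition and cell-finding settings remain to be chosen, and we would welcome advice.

The undecided settings will determine which candidates are ever examined. When such limits are fitted to the most evident examples, the misses accumulate in whichever class gives the least signal. Protein biochemists lose real members of a complex in this way, by demanding that partners capture each other in both directions when many manage only one. Your equivalent demand would be brightness, and it could build a shortage of long-lifetime cells into the reference values, which readers might blame on age.

Please do not take brightness from the cultures. Their long-lifetime cells are the brighter ones, whereas in living dermis short-lifetime cells are about 2.5 to 2.7 times brighter, a reversal that remains unexplained. Add a pilot in your own volunteers, comparing the groups at matched depths. Choose a threshold that admits the long-lifetime cells, and use their binned counts to calculate exposure as pilot time × required photons / pilot photons, at fixed, safe power. Accept the settings once longer scans with a lower threshold no longer increase that group's share.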